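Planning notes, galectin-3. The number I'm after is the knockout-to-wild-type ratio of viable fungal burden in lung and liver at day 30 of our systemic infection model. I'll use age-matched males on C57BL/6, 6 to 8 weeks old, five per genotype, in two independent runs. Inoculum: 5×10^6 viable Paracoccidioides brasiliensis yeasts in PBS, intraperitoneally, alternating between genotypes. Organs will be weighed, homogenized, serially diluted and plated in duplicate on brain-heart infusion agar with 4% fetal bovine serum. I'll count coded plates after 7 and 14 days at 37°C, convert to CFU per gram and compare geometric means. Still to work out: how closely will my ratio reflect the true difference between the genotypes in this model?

A colony records a yeast cell or cluster that survives homogenization and grows on the agar. Paracoccidioides forms multibudded clusters and plates inefficiently, especially without spent culture filtrate, so CFU will underestimate viable cells. However, a shared loss cancels in a ratio. To create a false twofold difference, recovery would have to differ twofold between genotypes. Some difference in clumping or carried-over host inhibitors is possible, but identical homogenization and serial dilution make one that large unlikely. Counts that scale with dilution would support proportional recovery, and the day-14 reading allows for slow colonies.

The denominator could also move the signal, since inflammation adds tissue mass. If knockout organs were 20% heavier, the per-gram ratio would be about 17% lower than the whole-organ ratio. That matters for a marginal effect but would not erase a severalfold one, and the recorded weights allow both to be calculated.

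Intraperitoneal injection bypasses airway defences, which raises the possibility of a route artefact. Yet both genotypes receive the same dose by the same route, in alternating order. If galectin-3 had no effect, the injection would give neither group an advantage, and the ratio would scatter around one. A difference in peritoneal clearance or dissemination would be a real genotype effect in this systemic model. The route only limits extrapolation to inhaled infection.

The ratio should therefore be a fair estimate of the true day-30 difference, with precision limited mainly by variation between mice. As a rough illustration, a standard deviation of 0.3 to 0.5 log10 with ten mice per genotype gives a 95% interval of about two- to threefold either way. The plan can proceed, with each organ's geometric mean ratio reported with its interval and run included in the analysis.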